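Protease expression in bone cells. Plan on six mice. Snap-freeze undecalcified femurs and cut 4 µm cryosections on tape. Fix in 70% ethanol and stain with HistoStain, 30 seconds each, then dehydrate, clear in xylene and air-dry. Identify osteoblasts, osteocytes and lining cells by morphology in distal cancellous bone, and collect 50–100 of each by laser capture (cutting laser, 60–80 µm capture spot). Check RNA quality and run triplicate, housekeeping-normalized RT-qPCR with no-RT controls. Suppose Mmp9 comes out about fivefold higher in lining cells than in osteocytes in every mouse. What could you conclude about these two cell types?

Let's start with what the qPCR responds to, which is any Mmp9 transcript that reaches the tube. If we draw a trabecula to scale, a lining cell is a sliver roughly 1–2 µm thick, with bone on one side and marrow on the other. Now we draw a 60–80 µm spot over it. If half that circle lies in marrow, it can cover roughly ten to thirty other cells. Careful cutting reduces this, but separating so thin a cell from its immediate neighbours is difficult. Around an osteocyte, the same spot takes mostly matrix and other osteocytes, so the contamination is one-sided.

Do those neighbours carry enough Mmp9 to matter? Mouse marrow is packed with maturing neutrophils, which express it strongly, and osteoclasts on these same surfaces are among its richest sources. In a 4 µm section, a slice of osteoclast cytoplasm may not even be recognizable. If, for illustration, such cells have a hundred times the osteocyte level, they need supply only about 4% of the RNA to give us fivefold. Our captures could easily exceed that.

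So let's imagine that lining cells express no more Mmp9 than osteocytes do. We could still see this result in every mouse, because the anatomy repeats. RNA quality would be acceptable, the no-RT controls would be clean, and housekeeping normalization would simply include the contaminants.

We can therefore conclude that material captured at the bone surface is richer in Mmp9 mRNA, but not that lining cells express more than osteocytes. Neighbouring myeloid cells or osteoclasts are the likelier source. We should assay the same cDNA for Ptprc, S100a8, Ctsk and Acp5, alongside captures of adjacent marrow alone, and then use in situ hybridization with cell markers to see whether Mmp9 transcripts actually lie within lining cells.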